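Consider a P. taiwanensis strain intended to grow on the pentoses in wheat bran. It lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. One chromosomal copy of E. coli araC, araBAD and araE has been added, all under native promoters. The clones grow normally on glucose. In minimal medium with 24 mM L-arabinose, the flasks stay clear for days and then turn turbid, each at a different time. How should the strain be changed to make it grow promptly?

Look for a harmful or overactive component before adding transport or strengthening promoters. Scattered takeoff suggests that each flask is waiting for a mutant that escapes a burden, and more expression could increase that burden.

Here the first suspect is araE. In this background it impairs arabinose growth even as one natively regulated copy, while araCBAD alone supports good growth. Overexpression upon induction would explain why glucose cultures look healthy, but that mechanism is unmeasured.

1. Confirm the host genotype and its growth on xylose, because the advice depends on this background.
2. Build a version containing only araC and araBAD with their divergent promoter region. Omit both araE and its promoter. This is the step that matters most.
3. Grow independent clones of both versions on arabinose and glucose for up to a week. Record each lag, and separately calculate the exponential rate as μ = [ln(OD₂) − ln(OD₁)]/(t₂ − t₁). A rate from a late flask may belong to a mutant.
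4. Streak out the late cultures and retest single colonies. One batch can provide enough selection, and adapted isolates should reach stationary phase in roughly a day or two.
5. Sequence isolates from separate flasks, beginning with the cassette. Repeated stops or frameshifts in one gene argue for removing it. For missense changes, delete the gene to learn whether it is still required. An enzyme such as XylB can need adjustment while remaining essential to its pathway.
6. Recreate the change in the unevolved parent. When both lag and rate match the evolved isolates, transfer the module to production strains.

Findings from different laboratories are mixed, so let your own comparison decide. Arabinose may enter through XylE or a native transporter, and that uptake may be insufficient in other hosts or at low sugar concentrations. If the minimal cassette fails, try graded, weak transporter expression, treating both weak AraE and AraFGH as untested options.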